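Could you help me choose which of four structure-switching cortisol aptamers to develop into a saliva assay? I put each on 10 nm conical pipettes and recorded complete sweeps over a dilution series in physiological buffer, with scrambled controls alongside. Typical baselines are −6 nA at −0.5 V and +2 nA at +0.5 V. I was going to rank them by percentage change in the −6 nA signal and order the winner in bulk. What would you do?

Rank them using the +2 nA signal, or you may buy whichever candidate drifted most. Switching alters the layer's charge density and probably its permeability to ions. These influences oppose each other on your large current but work together on your small one.

First, check each pipette's baseline r = log10(|I(+0.5 V)|/|I(−0.5 V)|). Your typical value is about −0.5, as expected after coating.

Next, compute (I − Ibuffer)/Ibuffer at +0.5 V for every dilution. Keep responses of either sign, since an expanding aptamer increases this current and a contracting one decreases it. Expansion should also move r toward zero, and contraction should move it further below zero.

Then rank candidates by the steepness of that response relative to blank noise across the concentrations you need. Watch for early plateaus, which solution affinities may not predict, and distrust any response shared by the scrambled control.

Before ordering, verify the winner's switching direction on a quartz crystal microbalance. Plot its negative branch too, because few aptamers have been examined this way and cancellation may be incomplete.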